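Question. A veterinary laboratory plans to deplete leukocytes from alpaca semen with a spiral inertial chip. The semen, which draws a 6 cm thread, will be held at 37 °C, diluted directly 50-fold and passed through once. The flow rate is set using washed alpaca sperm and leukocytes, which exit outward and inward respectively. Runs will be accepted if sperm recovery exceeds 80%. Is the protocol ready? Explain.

Model answer. Species differences in cell size are the obvious concern, but the flow rate is already set with alpaca cells.

The weakness is that a separation tuned in clean liquid is being applied to a stringy secretion that has only been diluted. Dilution lowers average viscosity, yet it may leave fragments of gel that collect in one part of a channel and displace whatever normally travels there.

In viscous human semen diluted 50-fold, most leukocyte-sized beads can move to the sperm outlet, probably because such material occupies the inner wall. Sperm focus normally. Whether alpaca semen does the same needs testing, but if it does, a heavily contaminated product would pass the proposed acceptance test.

The protocol is therefore not ready. With human samples, the first one or two passes mainly condition the fluid, and only later ones purify. The laboratory should add fluorescent 10-µm beads to a test aliquot and start with four passes at the existing flow rate, recirculating the outer output and discarding the inner. It should count beads and sperm after each pass, look for the beads' return to the inner wall, and confirm removal with real leukocytes. If focusing never recovers, it should dilute further or prewash.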